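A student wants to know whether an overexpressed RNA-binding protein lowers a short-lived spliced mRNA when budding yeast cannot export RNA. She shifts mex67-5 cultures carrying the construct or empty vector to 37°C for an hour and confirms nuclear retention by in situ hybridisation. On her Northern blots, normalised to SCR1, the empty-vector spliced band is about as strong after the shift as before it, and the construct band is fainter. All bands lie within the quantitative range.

**When can an export block hide repression?**

It can when the nuclear exosome degrades retained mRNA, leaving little even in the control. One then uses mex67-5 rrp6Δ and harvests while the control's spliced signal is ample.

**Does she need that strain?**

No. Her empty-vector transcript stays abundant under the block, so a further drop is measurable.

**How should she proceed?**

She calculates 1 − S(construct)/S(empty vector) as usual, where S is normalised spliced RNA. Results on this depletion are mixed across labs, so she should check the control for each new target.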